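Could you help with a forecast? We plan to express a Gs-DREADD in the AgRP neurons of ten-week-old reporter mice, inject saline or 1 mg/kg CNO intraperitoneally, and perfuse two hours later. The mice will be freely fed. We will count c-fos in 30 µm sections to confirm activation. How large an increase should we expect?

You are judging a signal by something several steps downstream, and real activity goes unseen whenever one of those steps fails. In kidney chips, for instance, some compounds kill cells without raising the injury marker KIM-1, possibly because they hinder its release. Your extra step is Fos induction, so you risk rejecting a working receptor.

On the limited evidence available, expect an increase near zero. For unknown reasons, Gs activation in AgRP neurons raises phosphorylated CREB (pCREB) without detectably inducing c-fos, while Gq does the reverse. Make the percentage of reporter cells with pCREB your primary endpoint. Estimate its difference, Δ, and between-mouse standard deviation, σ, in a pilot, then use about 16(σ/Δ)² + 1 mice per group.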